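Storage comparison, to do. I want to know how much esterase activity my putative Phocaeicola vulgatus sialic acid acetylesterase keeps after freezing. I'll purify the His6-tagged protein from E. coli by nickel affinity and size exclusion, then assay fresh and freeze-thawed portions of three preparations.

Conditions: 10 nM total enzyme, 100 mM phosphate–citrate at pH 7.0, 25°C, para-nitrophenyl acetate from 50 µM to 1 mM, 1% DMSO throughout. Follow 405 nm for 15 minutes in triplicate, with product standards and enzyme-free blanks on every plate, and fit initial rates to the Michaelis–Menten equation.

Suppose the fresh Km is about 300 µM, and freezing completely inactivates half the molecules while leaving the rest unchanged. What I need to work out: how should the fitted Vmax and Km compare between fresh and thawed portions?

Vmax is kcat times the concentration of active enzyme, while Km is a property of the molecules still working. Freezing takes you from 10 nM to 5 nM active enzyme, assuming the fresh material is fully active. Even your lowest substrate concentration is 5,000 times the total enzyme, so dead protein cannot sequester a meaningful amount. Your range runs from about one-sixth of Km to just over three times Km, reaching 77% of Vmax, which is adequate for fitting both parameters.

Substrate could run down during the read. With an illustrative kcat of 10 per second, fresh Vmax would be 6 µM/min, and the 50 µM wells would start at about 0.9 µM/min, using roughly a fifth of their substrate in 15 minutes. At 100 per second, they would lose about 15% in the first minute. Averaging over the whole trace would then inflate Km, especially for the fresh sample. Since you are fitting initial rates, this is manageable: use roughly the first 10% of conversion, and dilute both samples equally if that passes too quickly.

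Spontaneous hydrolysis also competes, at very roughly a few tenths of a µM/min with 1 mM substrate, compared with about 2.3 µM/min for thawed enzyme in the slower example. It would dominate only for a much slower enzyme, and blanks at each substrate concentration remove it. Only about half the nitrophenol is in its yellow form at pH 7, but standards in the same buffer account for that, and 100 mM buffer easily absorbs the acid released.

You should find that the thawed Vmax is about half the fresh value, with Km unchanged at about 300 µM. Blank-corrected rates will halve at every substrate concentration. Apparent kcat and kcat/Km calculated from 10 nM total enzyme will also halve, although the surviving molecules work exactly as before.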